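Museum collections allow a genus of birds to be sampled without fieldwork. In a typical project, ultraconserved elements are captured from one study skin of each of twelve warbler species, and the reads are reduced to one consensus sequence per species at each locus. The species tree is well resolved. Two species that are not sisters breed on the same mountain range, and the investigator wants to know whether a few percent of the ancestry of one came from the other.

Fitting that pair and one sister species in bpp is quick but insufficient. With single sequences, decisive support for weak introgression can appear or disappear as species are added or other gene flow is modelled. Start a twelve-species run first. Meanwhile, fit several triplets, and sets of about five that include lineages involved in major gene flow elsewhere. Fit the intermediate and full sets with and without those events. Claim introgression only if support persists throughout, and otherwise report it as unresolved. Evidence for this sensitivity is limited, so these comparisons are your check.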